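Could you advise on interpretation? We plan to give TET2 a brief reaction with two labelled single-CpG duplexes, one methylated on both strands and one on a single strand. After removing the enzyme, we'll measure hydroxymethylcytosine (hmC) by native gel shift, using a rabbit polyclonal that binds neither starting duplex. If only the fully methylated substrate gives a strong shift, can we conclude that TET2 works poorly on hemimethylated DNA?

Most reviewers would ask about cross-reaction with methylcytosine (mC), but your unbound starting duplexes dispose of that. My concern is that your reactions make different products, and you are reading both with one detector. Recognition can depend on what lies beside the target, so a change of setting can masquerade as absence. Listeria screening has a comparable weakness: true members of a clone get discarded because they lack the one gene that the PCR looks for.

Your fully methylated substrate yields hmC/mC and then hmC/hmC, whereas the other yields hmC opposite plain C. If the antibody misses that last product, you will attribute its preference to your enzyme.

At least one polyclonal behaves just so, binding the first two products but barely binding hmC/C even at high concentration. It ignores mC/mC almost entirely, like yours. The evidence is slim and the mechanism unknown, so test your own lot before concluding anything.

Have your sequence synthesised as hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Anneal with excess unlabelled strand, since leftover labelled strand could mimic duplex binding. Use about 0.75 nM probe and a few micromolar competitor duplex, titrating antibody from starting dilutions of 1:100 and 1:200. If hmC/C gives a smaller bound fraction than hmC/mC, measure your reaction products by mass spectrometry instead.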